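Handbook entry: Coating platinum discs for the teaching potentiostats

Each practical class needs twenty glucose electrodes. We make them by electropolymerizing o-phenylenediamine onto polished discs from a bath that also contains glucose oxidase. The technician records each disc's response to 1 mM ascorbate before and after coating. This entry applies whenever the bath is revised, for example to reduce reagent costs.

A quick ascorbate check would pass well-sealed discs that hold hardly any active enzyme.

1. Begin with 300 mM monomer, because dropping to 10 mM can cut glucose sensitivity roughly fiftyfold despite the higher enzyme-to-monomer ratio.
2. Save on enzyme first, since 1 mg/mL should match 5 mg/mL at this monomer level.
3. Check any dilution against several undiluted controls, because findings vary between laboratories and discs may differ from wires.
4. Keep the recipe with the lowest ascorbate-to-glucose current ratio at 1 mM each, since this exposes lost signal.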